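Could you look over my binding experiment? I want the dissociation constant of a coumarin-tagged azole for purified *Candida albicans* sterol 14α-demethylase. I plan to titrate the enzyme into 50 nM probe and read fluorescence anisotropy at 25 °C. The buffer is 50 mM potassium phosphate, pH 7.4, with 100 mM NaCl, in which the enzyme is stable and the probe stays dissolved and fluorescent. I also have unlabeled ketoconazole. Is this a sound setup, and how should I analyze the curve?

A fluorescent azole reports on its target only if it gets there, and in live yeast its accumulation depends on the loading medium. At 1 µM, a coumarin-tagged azole leaves even susceptible *C. albicans* dark in PBS, with or without glucose, so those cells are loaded in the rich medium YPAD. Your enzyme is purified, however, and the probe has no cell to accumulate in. It is also soluble and fluorescent in your buffer, so buffer is the right choice. Rich medium would only add background fluorescence.

1. Prepare about twelve enzyme concentrations in a twofold series spanning the expected dissociation constant, each with 50 nM probe. Keep the solvent content constant, and include probe alone.

2. Make matching enzyme blanks without probe, and subtract their parallel and perpendicular intensities from those of the samples.

3. Incubate at 25 °C in the dark, reading at intervals until the values stop changing.

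4. Calculate anisotropy as r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), where G is your instrument's polarization correction.

5. Check total intensity, since binding near the heme may quench the dye. With Q as the ratio of bound to free brightness, the bound fraction is f = (r − r_free)/[(r − r_free) + Q(r_bound − r)].

6. Fit f = [(E + L + Kd) − √((E + L + Kd)² − 4EL)]/(2L), where E and L are total enzyme and probe concentrations. This form allows for depletion, which matters with tight binders. If Kd comes out far below 50 nM, repeat with less probe.

7. Add excess ketoconazole to a nearly saturated sample. Anisotropy should return toward the free value if the probe occupies the azole site.

Go ahead in your phosphate buffer, and report Kd from three independent titrations.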